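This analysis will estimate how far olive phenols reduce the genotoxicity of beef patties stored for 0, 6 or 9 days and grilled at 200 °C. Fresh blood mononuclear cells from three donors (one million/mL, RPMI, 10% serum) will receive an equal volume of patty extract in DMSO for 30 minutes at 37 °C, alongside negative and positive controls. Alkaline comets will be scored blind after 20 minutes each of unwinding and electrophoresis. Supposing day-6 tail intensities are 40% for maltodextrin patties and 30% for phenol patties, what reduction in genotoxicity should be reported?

Before comparing the tails, look at what your cells are sitting in. Adding an equal volume of extract in DMSO gives about 50% DMSO, roughly 7 M, whereas comet exposures normally stay at or below about 1%. Thirty minutes at that concentration and 37 °C will cause severe osmotic and membrane injury and probably kill most of the cells. The serum won't protect them.

Dead and dying cells can yield degraded DNA or be lost during handling, and they cannot properly activate the heterocyclic amines from grilling. Equal solvent in both groups therefore doesn't rescue the comparison. A matched vehicle control with a viability measurement would expose the injury, while a medium-only negative control would look reassuringly normal.

The arithmetic gives 10 percentage points, or a 25% relative decrease before background subtraction, but you shouldn't report any reduction in genotoxicity from this protocol. Those values would come from solvent-damaged cells. Repeat with concentrated extract diluted to 0.5–1% final DMSO, for example at most 10 µL per mL, with a matched vehicle control and viability of roughly 75–80% or better after exposure. Then calculate the reduction from the vehicle-subtracted tail intensities.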